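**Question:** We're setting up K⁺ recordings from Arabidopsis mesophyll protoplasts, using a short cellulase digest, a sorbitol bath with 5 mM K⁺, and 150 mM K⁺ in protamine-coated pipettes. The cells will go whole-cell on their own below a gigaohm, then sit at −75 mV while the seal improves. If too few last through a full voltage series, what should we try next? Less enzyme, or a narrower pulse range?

**Best answer:** Look first at what the cells experience while you aren't measuring. Troubleshooting tends to focus on the most extreme step of a procedure, but duration matters too. A specimen may withstand a short, severe challenge and yet fail under a milder one that never lets up.

Your pulses are the short challenge, and these protoplasts tolerate brief, strongly negative ones. The continuous one is −75 mV. When they enter whole-cell mode without a gigaseal, such a hold often brings an ever larger inward current that ends the recording. You could sacrifice both protoplast yield and voltage range without touching that problem. Its cause is unknown, and the advice comes from a single lab, so treat it as a starting point.

Change the holding command to 0 mV, and do it before contact, because you can't schedule the break-in. Wait for the current to subside and steady, usually within ten minutes, then check input resistance and access with small steps. Keep your pulses to a second, with 20–30 seconds at 0 mV between sweeps. K⁺ channels stay open at this hold, so switch off ordinary leak subtraction.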